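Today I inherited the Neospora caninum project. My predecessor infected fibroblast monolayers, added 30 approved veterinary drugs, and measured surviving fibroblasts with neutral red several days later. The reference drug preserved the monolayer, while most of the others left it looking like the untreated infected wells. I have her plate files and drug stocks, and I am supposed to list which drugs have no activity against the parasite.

What did she actually measure? Neutral red reports living fibroblasts. With Theileria, a compound can roughly match buparvaquone's parasite reduction while host growth stays unchanged for days. I cannot assume Neospora behaves likewise, but I also cannot assume host survival tracks its numbers. A drug might suppress parasites while damaging fibroblasts, for example.

I will retest all 30 with controls, fix before lysis, immunostain, and count parasites per host cell in three experiments. My score will be 1 − (treated load / vehicle load), with fibroblast counts alongside. Nothing gets called inactive until I have counted its parasites.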